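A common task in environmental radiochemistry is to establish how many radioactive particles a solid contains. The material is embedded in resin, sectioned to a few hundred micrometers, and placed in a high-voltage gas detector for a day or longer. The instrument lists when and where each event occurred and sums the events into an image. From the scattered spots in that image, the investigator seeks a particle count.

Counting everything above background can inflate the answer, because dust and surface air pockets also generate spots, probably by charging and discharging. Pockets matter mainly above about 100 µm thickness. They accompany a repositioned section, and neither brightness nor spectra reliably identify them.

The useful distinction is behavior over time. For every spot, divide the complete acquisition into about 25 equal bins and plot the proportion of counts in each. A long-lived source is constant. A pocket tends to strengthen over roughly 4–10 hours before leveling out, so discarding early data hides it. Dust and electronic artifacts usually weaken, and either kind of artifact may be erratic. Short-lived nuclides also weaken, but follow their half-lives.

To allow for noise, calculate χ² = Σ(n − m)²/m from the raw bin counts n and their mean m, merging bins until m exceeds five. Use one fewer degree of freedom than there are bins. Flatness means little when counts are scarce. Report steady sources, probable artifacts, and unresolved spots separately, and state the thickness.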